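A runner who drinks heavily can dilute her urine fourfold. Analysts compensate by dividing each metabolite by osmolality, the total concentration of dissolved particles. A signal that does not dilute, such as instrument background, then appears to quadruple. A steady quantity acquires a false trend whenever its divisor moves independently.

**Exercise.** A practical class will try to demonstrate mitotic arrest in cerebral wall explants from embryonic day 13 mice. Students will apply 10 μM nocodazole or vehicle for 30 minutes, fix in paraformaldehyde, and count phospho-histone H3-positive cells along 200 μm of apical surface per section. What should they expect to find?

**Solution.** This count also rests on a divisor exposed to the treatment, with surface length in place of osmolality. Nocodazole can thin the wall and extend its surface 1.2–1.3-fold, leaving fewer cells in each window. Half an hour may bring no detectable accumulation, so students could see density drop by a fifth or so and decide that fewer cells are dividing.

Because reports from different labs disagree, have the class measure the expansion. Trace the surface between matched anatomical landmarks in treated and control littermates, and divide treated length by control length. Multiply treated density by this factor before discussing mitosis. With a factor of 1.25, for example, a density at 80% of control corrects to no change.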